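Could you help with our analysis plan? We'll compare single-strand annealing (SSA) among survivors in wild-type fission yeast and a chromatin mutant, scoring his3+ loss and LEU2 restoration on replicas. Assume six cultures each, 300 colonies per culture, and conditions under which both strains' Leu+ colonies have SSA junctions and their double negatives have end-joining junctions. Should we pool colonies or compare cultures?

Before choosing statistics, I'd ask whether growth faithfully reports repair, since a readout with an added requirement can hide real events. Some chromatin mutants give colonies that contain the SSA product yet fail without leucine. No statistical test would remove the resulting false shift towards end joining.

That error needs SSA products among the double negatives, however, and yours have end-joining junctions in both strains under these conditions. Where sequence agrees with phenotype, plate counts need no reclassification.

Score the replicas as usual. Calculate the His− Leu+ fraction for each culture, correct for uninduced background, and compare the six values per strain, treating cultures as your independent replicates.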